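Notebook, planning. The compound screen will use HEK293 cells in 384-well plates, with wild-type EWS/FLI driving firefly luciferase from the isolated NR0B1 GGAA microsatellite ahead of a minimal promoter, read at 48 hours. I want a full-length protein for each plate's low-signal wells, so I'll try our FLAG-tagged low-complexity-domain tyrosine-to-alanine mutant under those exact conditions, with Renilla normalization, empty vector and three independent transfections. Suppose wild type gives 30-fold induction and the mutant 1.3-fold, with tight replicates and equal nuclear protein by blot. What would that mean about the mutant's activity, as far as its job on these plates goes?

A reading of 1.3-fold against 30-fold leaves the mutant with about one percent of the wild-type increase over empty vector. The dull way to get that result would be a protein that is poorly made, degraded or stuck in the cytoplasm. Equal nuclear protein by blot answers that, and three independent transfections with tight replicates make a failed delivery very unlikely.

The ratio could also fall because its denominator rose. For Renilla alone to hide full activity, though, the mutant would have to raise it more than twentyfold relative to wild type. Competition between promoters can shift a normalizer somewhat, but a shift that large is implausible and would be obvious in the raw counts I am already collecting. The strong wild-type response also shows that the reporter and detection reagents work.

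The more interesting possibility is that the mutant is silent here while retaining activity elsewhere. An isolated microsatellite on a plasmid in HEK293 cells lacks the native chromatin and the partners present in a Ewing sarcoma cell, so I could not conclude that it fails at endogenous targets. Nor can this readout distinguish lost coactivator recruitment from weaker assembly on the repeats. But the low wells will contain this reporter, in these cells, read at 48 hours, which is exactly what I will have tested. Neither the mechanism nor its behaviour in another setting changes the light coming from those wells.

Could the remaining 0.3-fold spoil the floor? Even if it is real activation, using the mutant in place of empty vector only shortens the window from 29 units to 28.7. That would move a compound's calculated inhibition by about one percentage point at most, too little to matter in picking hits.

I would read the mutant as essentially inactive on this reporter under screening conditions, and I would be very confident of that. If those numbers come back, it goes into every plate as the full-length low-signal control, with no further characterization.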